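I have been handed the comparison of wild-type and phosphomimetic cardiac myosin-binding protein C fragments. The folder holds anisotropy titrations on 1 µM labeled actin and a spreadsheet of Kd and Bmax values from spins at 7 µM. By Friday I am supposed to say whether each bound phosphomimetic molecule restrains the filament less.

A quick answer could mistake fewer molecules bound for less effect per molecule. Those apparent constants might overstate occupancy in dilute actin, perhaps twofold, for just one fragment. Depletion correction addresses the opposite error, so I need measurements.

I'll spin both fragments with 1 µM actin over the complete titration, using seven times the volume and identical label, phalloidin, buffer and temperature. Then I'll plot restriction against measured molecules per protomer. The evidence behind my worry is thin, so I'll overlay the spreadsheet's predictions and see whether either holds.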